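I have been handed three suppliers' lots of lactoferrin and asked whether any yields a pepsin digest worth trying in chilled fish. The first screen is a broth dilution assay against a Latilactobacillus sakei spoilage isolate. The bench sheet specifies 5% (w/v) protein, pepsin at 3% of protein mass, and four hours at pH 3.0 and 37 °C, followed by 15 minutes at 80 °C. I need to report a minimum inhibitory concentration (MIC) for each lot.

What could make me discard a good lot? The final incubation worries me most. It is there to kill pepsin, but every fragment gets cooked too, and the MIC could rise something like twentyfold. I know lactoferricin would survive. I do not know that lactoferricin does the work in these mixtures. Larger pieces or cooperating peptides might, and heat could aggregate them, although that explanation is unproven.

I will therefore end digestion by slowly adding 1 M NaOH, with stirring, to a steady pH of 8.0. Then I will freeze-dry everything, since size fractionation can also lose activity. My plates need undigested protein and an enzyme blank with equal salt, with one inhibition endpoint and all doses expressed as starting protein. SDS-PAGE will show whether intact lactoferrin remains.

Support for the heat effect is limited, so I will also heat half of each digest, equalise pH and salt, and calculate heated MIC divided by unheated MIC. If separate digests keep giving four or more, I will have grounds to rewrite the bench sheet.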